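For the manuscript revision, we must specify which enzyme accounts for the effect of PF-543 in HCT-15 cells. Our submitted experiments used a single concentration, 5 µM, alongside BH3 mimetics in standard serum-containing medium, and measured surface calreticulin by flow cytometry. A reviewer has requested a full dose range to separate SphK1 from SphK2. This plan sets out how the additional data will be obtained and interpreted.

Dose curves collected in ordinary serum come from cells supplied with sphingosine-1-phosphate (S1P), however completely SphK1 is inhibited. A response confined to micromolar PF-543 therefore cannot establish SphK2 involvement.

We will accordingly run the requested titration on rinsed cells in 5% delipidated FBS, with ordinary FBS alongside. Each curve will be normalized to its own submaximal mimetics-only control. Increased calreticulin at 100 nM after delipidation will be reported as supporting SphK1 in that medium. Masking by S1P will be described as tentative unless adding it back on albumin suppresses the increase.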